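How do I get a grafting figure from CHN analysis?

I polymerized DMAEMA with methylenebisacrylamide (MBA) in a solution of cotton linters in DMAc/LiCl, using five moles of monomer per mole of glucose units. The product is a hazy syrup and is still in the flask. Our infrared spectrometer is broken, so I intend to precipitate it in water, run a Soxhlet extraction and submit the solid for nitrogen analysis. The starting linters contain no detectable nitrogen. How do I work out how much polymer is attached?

Best answer: Spin the crosslinked particles out of that syrup before any water touches it. DMAEMA and MBA can form microgel roughly 30 µm across without setting the mixture. Water regenerates cellulose around it, Soxhlet extraction cannot dissolve it, and your analyzer counts its nitrogen as graft. It could supply most of your result.

Make 10 mL up to 50 mL with dry DMAc containing about 6.6 wt% LiCl. Centrifuge at about 1,450 × g for 10 minutes, save the pellet, and pass the supernatant through a 10–16 µm sinter. Precipitate the clear filtrate in about 500 mL of deionized water. Soak for five days, changing the water every two, then vacuum-dry to constant mass.

Wash and dry the pellet and some unseparated syrup likewise. Comparing nitrogen in the separated and unseparated products reveals your bias. Report the former as a relative index, with pellet mass alongside. When you can borrow a spectrometer, confirm that the pellet lacks cellulose's 897 cm⁻¹ band.

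Remaining nitrogen does not prove attachment, because fine gel or trapped chains may persist, and MBA contributes nitrogen too.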